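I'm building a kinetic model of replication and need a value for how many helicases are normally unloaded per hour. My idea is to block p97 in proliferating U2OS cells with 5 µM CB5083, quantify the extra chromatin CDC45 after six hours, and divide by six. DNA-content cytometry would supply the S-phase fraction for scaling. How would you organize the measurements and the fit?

Dividing by six assumes that forks keep terminating at their usual rate and that every extra CDC45 molecule marks a finished one. CB5083 reduces synthesis and holds S phase far behind schedule, and stalled forks probably supply part of the excess. Your S-phase fraction will give no warning, because the DNA profile stays normal in appearance.

Make progression a measured input. Before dosing, give companion cultures 10 µM EdU for 20 minutes and wash it out. Harvest drug and vehicle arms at zero hours, six hours and control S-phase completion, around eight hours. Using only labeled cells that have not divided, compute p = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). The change in p gives each arm's advance. It will be much smaller with the inhibitor, though it won't tell you how CDC45 divides between unfinished and terminated forks.

Drop the simple division. Fit separate pools for unfinished and terminated replisomes, constrain each arm's replication speed with its measured advance, and carry the resulting range of unloading rates into your model.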